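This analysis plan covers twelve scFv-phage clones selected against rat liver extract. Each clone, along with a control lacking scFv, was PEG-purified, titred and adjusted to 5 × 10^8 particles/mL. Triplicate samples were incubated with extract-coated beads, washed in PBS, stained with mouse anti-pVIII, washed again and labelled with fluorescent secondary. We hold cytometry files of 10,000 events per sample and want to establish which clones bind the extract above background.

Fluorescence in these files comes from antibody on bead-bound phage, whether held by their scFv or stuck nonspecifically. The nonspecific share can grow with phage concentration. Among untitred supernatants, washing before anti-pVIII can therefore make high producers appear positive, and leaving free phage in during staining can help. Here, every clone and the control went in at the same concentration, so none has a yield advantage. The conventionally washed samples will be analysed as they stand.

We will apply one bead gate to all files and extract each sample's geometric mean fluorescence. Each clone's triplicate average will be divided by the control average, and individual replicates will be plotted to show their spread. A ratio of two or more will count as provisional binding, with the understanding that this boundary is arbitrary. Clones whose replicates straddle it will be rerun.

Ratios will not be presented as an affinity ranking, because scFv display and target abundance can still differ. Positive clones will be sequenced and assessed on liver sections.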